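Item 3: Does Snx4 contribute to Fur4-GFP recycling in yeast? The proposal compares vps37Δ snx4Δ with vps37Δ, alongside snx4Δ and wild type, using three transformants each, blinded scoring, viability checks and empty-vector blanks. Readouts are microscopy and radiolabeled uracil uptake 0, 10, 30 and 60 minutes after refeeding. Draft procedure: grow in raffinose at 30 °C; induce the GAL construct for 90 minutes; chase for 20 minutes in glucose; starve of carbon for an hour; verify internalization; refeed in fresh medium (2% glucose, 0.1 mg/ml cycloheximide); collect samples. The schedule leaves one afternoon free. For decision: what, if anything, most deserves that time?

Any contribution from Snx4 has to appear as a shortfall against recovery in vps37Δ, so I need that strain to return plenty of Fur4 to the surface. The background makes sense, since impaired ESCRT sorting should leave internalized permease on endosomal membranes, where it remains retrievable. Three transformants and blinding cover clonal and scoring artifacts, viability checks and blanks cover dead cells and background uptake, and internalization is verified directly.

All of that could pass while the refeeding step gives me four nearly flat curves. Cycloheximide is there to exclude new synthesis, but it also stimulates ubiquitination and endocytosis of Fur4. Permease could return and promptly be removed again, and both microscopy and uptake would register only the small net amount. Their agreement would not reveal the problem. Recycling in vps37Δ may well outrun that removal, so this is a risk rather than a certain failure, but nothing in the draft establishes the size of the recovery before all twelve cultures are committed.

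Could I simply omit the drug? Glucose represses the GAL promoter, and eighty minutes pass between shutoff and refeeding, so little new Fur4 should be made. Still, some mRNA could survive carbon starvation and resume translation, which makes the drug worth keeping if it is harmless here. Late secretory delivery concerns me less, because the chase should clear most of that pool. Unequal metabolic recovery could distort uptake, but microscopy would help distinguish that from failed return.

The procedure takes just under four hours, so a small trial fits if the raffinose culture is ready. I would spend the afternoon taking one vps37Δ culture through starvation, splitting it for refeeding with and without cycloheximide, and imaging the planned time points. If surface signal returns clearly with the drug, I would run the draft unchanged. If it returns well only without the drug, I would omit it for all strains and rely on glucose shutoff. If neither half recovers, I would hold the comparison, because there would be no recycling for loss of Snx4 to reduce.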